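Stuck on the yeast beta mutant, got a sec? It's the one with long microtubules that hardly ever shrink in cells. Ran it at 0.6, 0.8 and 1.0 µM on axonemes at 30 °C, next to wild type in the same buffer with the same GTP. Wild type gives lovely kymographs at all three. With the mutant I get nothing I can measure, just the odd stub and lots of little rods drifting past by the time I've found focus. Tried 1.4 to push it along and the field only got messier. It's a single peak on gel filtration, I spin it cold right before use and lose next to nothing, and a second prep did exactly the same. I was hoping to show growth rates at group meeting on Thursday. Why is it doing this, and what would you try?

My best bet is that the mutant nucleates spontaneously, so you need less of it. The drifting rods would be free microtubules consuming the tubulin your axonemes need. That fits the stable microtubules in cells and the messier field at 1.4 µM. Preformed aggregates are unlikely given your gel filtration and cold spin.

1. Try 0.1, 0.2, 0.3 and 0.4 µM, even if wild type won't grow there, going lower if rods persist. Block the chamber well and include about 0.1 mg/mL BSA to limit adsorption.
2. Keep the mix on ice until loading, focus on the axonemes beforehand, and record immediately. Allow 20 to 30 minutes, since growth may be slow.
3. To check the diagnosis, warm 1 µM mutant without axonemes for ten minutes, alongside wild type, then image and spin it warm. Rods and a substantial pellet only in the mutant support spontaneous assembly. Negative stain EM will distinguish microtubules from aggregates formed on warming.
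4. If there's no clean concentration window, lower the temperature to 25 °C for both proteins. If the rods disappear but the axonemes stay bare, try GMPCPP seeds.
5. Failing that, a 1:1 blend with wild type may work. Compare it with wild type at 0.6 and 0.8 µM total. If blends grow but 0.4 µM wild type alone doesn't, the mutant is contributing. Report those rates as the blend's.

For Thursday, plot growth rate against concentration for each protein over its own workable range, and compare slopes (apparent on-rates), which works even without overlap. The intercepts are rough extrapolations. Bring a movie of the rods too, since assembly at such low concentrations would be a result itself.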